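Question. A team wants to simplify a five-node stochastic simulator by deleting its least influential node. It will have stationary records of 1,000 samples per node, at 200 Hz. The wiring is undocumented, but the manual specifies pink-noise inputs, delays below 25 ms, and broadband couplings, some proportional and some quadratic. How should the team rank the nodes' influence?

Model answer. Influence is usually estimated within a model whose structure is taken on trust, and errors in that structure get pushed into the fitted quantities. Thus a discrete-generation model can closely follow a strongly beneficial variant through a continuous culture while overestimating how often it arises, because that rate absorbs the timing errors.

Here, a measure such as partial directed coherence (PDC) would impose linearity and leave the connection weights free. Unable to represent the quadratic inputs, it probably recruits other channels as substitutes. A dispensable node could then look influential.

A few nonlinear couplings can give PDC false edges throughout a network, even after phase-shuffled surrogate testing. The team should therefore also compute partial mutual information on mixed embedding (PMIME), a nonlinear measure, with a maximum lag of at least five samples. If PDC is much denser and conflicts with it, rank by PMIME. That preference depends on the coupling being broadband, since PMIME can fail on frequency-specific links. Because findings differ between laboratories, first test both on about 100 matched simulations with known wiring, requiring absent edges to appear no more often than roughly the significance level.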